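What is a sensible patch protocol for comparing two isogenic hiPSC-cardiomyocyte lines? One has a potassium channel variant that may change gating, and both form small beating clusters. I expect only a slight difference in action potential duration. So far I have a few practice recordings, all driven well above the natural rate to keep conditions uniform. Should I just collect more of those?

Give spontaneous beats equal standing with driven ones. Driving the cells controls rate, yet it can shrink the difference you want, probably because late-diastolic voltage has no time to diverge.

First record a minute or two without injecting current. Compare APD90, the voltage immediately before each upstroke, and upstroke velocity, checking whether cycle length explains any gap. Next, drive at 1 Hz, going lower if intrinsic beating permits. High rates lose the longest-APD clusters first, so report capture for each line. Declare both APD90 endpoints in advance and correct for testing twice.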